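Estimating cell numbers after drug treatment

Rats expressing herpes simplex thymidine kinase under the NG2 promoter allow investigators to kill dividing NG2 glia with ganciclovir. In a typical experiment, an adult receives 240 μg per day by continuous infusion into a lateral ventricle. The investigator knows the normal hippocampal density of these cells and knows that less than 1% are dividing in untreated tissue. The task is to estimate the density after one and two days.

An estimate anchored to resting division leaves far too many survivors, even when revised to a moderate loss. NG2 glia replace dead neighbors by dividing, and this response apparently exposes almost all of them to the drug within two days. Predict near-complete ablation. Multiply normal density by about 0.15 at one day and by under 0.01 at two. These factors apply near the ventricle during continuous high dosing. Because not every laboratory sees the same depletion, verify them by counting cells stained for both NG2 and Olig2 against vehicle controls.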